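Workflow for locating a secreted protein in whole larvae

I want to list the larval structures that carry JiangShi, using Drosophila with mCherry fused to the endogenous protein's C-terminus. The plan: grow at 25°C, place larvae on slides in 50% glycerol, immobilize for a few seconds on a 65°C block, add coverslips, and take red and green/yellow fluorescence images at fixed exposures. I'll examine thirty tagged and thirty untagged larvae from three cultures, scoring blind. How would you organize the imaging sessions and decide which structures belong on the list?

The heating step deserves a look because it precedes every image. To alter the list, it would have to extinguish mCherry or move JiangShi into another structure. Folded mCherry is fairly heat stable, and a larva warmed through a slide and a drop of glycerol for a few seconds probably stays below the block temperature. That is also very little time for protein to relocate between tissues. A substantial effect is unlikely, provided that heating stays brief and imaging follows promptly.

Autofluorescence is a larger signal, particularly in mouth hooks, denticles, spiracles and gut contents. However, the untagged larvae receive identical treatment, and the green/yellow channel helps identify broad emission, so the design already accounts for it. A structure that glows in both channels can still carry JiangShi if its red signal exceeds that of the same structure in controls.

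The plan can proceed as written. A convenient arrangement is three sessions, one per culture, each with ten tagged and ten untagged larvae of matched stage, rinsed, coded and interleaved. Exposures should be set beforehand to avoid saturation, and larvae mounted a few at a time to keep the delay before imaging short. Each should be photographed in the same anterior, middle and posterior views and scored against a fixed anatomical checklist, with obscured structures marked as unscorable.

A structure belongs on the list when its red signal exceeds the matching untagged range in most scorable tagged larvae from all three cultures, without a corresponding increase in green/yellow. Structures with overwhelming background should be marked indeterminate, and those with no excess as not detected. The resulting list describes where tagged JiangShi accumulates, which for a secreted protein may differ from where it is made.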